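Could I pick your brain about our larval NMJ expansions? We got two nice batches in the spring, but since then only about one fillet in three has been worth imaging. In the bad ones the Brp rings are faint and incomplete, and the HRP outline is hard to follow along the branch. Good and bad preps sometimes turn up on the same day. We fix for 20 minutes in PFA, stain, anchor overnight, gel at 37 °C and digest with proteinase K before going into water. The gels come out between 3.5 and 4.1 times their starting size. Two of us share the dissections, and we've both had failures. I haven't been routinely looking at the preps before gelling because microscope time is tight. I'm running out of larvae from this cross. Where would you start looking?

I'd start with anchoring, particularly if your stock dates from spring. Both labels fading suggests a shared step, and acryloyl-X, if that's what you use, hydrolyses once moisture gets in. Marginal anchoring could give mixed results within a day.

1. Make fresh stock in anhydrous DMSO and freeze single-use aliquots with desiccant. Use 0.1 mg/ml overnight, with fillets fully submerged.

2. Staining may already be poor before gelling. Use fresh PFA and antibody aliquots, keep fillets separate and rocking, and never let them dry.

3. Label may be lost during gelation or digestion. Avoid Alexa Fluor 647 and Cy5, and standardise digestion, say 8 U/ml overnight at room temperature. Your expansion range makes a bad gel recipe unlikely.

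To separate these cheaply, stain three or four fillets together and photograph each at fixed settings on any fluorescence microscope, which takes minutes. Then halve them along the midline and anchor one half with old stock and one with fresh. Dimness before gelling implicates fixation or staining, rescue by fresh stock implicates anchoring, and bright preps failing in both halves point to gelation or digestion, so shorten the digest next.

Use wild-type larvae for this, and reset the cross now. Meanwhile, try shrinking faint gels in PBS, which may make them bright enough to use at lower resolution. You could also repeat the primary and secondary incubations on one in PBS before re-expanding, since digestion can leave something for fresh antibodies to bind. This may not work for Brp or HRP, especially if anchoring failed, so compare before and after at the same settings and expansion.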